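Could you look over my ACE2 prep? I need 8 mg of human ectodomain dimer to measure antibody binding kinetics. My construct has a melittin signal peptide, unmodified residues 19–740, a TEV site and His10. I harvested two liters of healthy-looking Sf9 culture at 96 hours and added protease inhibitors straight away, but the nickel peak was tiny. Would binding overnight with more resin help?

More resin cannot catch untagged protein. Your ACE2 is probably secreted well, then uses its zinc carboxypeptidase activity to shorten its own His tail long before you add inhibitors. Probe the flow-through for both ACE2 and His, looking for plenty of the former and little of the latter.

Because your measurements need no catalysis, rebuild with the pocket-blocking substitution T371W and repeat the two liters without EDTA. Expect around 10 mg/L. Reserve EDTA at infection for occasions requiring active wild type, as that route yields a tenth as much at best.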